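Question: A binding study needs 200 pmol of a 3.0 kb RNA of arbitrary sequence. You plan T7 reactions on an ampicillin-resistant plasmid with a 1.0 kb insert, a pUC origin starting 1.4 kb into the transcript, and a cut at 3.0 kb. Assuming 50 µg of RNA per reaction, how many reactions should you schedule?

Model answer: Converting mass to molecules assumes one product, yet this length is reached by copying through vector. DNA built for another job can hold unmarked signals that halt a copying enzyme. The obvious answer of four reactions, at about 50 pmol each, would then count fragments as complete molecules and leave the study short.

The pUC origin can terminate about half of T7 transcripts, probably because part of it resembles a terminator. I would therefore schedule cloning first, adding at least 1.6 kb ahead of the origin so that a 3.0 kb template ends before it. After confirming a single T7 promoter, I would examine a DNase-treated pilot on a denaturing gel. Given one band of the right size, four reactions would just suffice, and a fifth would cover handling losses.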